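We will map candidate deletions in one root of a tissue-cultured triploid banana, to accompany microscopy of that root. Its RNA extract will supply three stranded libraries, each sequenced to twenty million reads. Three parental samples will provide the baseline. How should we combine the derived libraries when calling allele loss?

Merging replicates favours whatever they share, and can erase real exceptions. Sorting zebrafish heart cells by one expected colour pattern similarly loses true outer-layer cells that show an unexplained second colour. In banana, plantlets can carry different deletions, so an intact one masks another's loss, and surveying a line takes separate comparisons followed by genotyping many plants and tissues.

That masking requires biologically different replicates. These libraries come from one extract, and only that root is being described, so ordinary pooling is sound.

1. Select sites heterozygous in every parental sample, with depth above 10 and more than five reads per allele.
2. Sum allele counts across the three libraries.
3. Report runs of allele loss across neighbouring genes as candidates for DNA confirmation.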